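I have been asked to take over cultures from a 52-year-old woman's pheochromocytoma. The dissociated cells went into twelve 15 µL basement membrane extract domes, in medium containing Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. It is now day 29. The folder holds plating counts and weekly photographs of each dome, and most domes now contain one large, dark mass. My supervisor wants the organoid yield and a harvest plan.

One giant organoid per dome is a tempting reading, but the timing bothers me. In these cultures, cells inside can form a web around week three that contracts into a dense cluster by week four. Organoids can emerge outside the matrix from about week two, where these photographs would miss them. The pattern rests on little evidence, so I need to look for myself.

Today, and weekly from now on, I'll tile each entire well at 4×, covering the floor and the dome's depth. I'll tally outside organoids, inside organoid-like structures and dense clusters separately, with a fixed size cutoff. Yield will be organoids per viable cell plated, stated by location and day, without the dense clusters. The earliest photographs can help exclude plated aggregates, though only within their frame.

Earlier feeds may have removed loose organoids. I'll draw medium by hand from a clear patch and examine it before discarding it. At harvest I'll save the medium and floor rinse before dissolving the dome, tube the masses separately, and rescan for leftovers.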